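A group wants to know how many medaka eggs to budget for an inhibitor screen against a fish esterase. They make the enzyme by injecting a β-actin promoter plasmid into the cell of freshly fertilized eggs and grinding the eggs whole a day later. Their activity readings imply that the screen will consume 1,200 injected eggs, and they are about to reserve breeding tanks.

The budget follows from what each egg contributes. It must survive, express and supply activity, so:

Eggs needed = required activity ÷ (activity per positive egg × surviving fraction × positive fraction).

The activity term offers the largest saving. Whole-egg lysate includes enzyme made outside the embryo, so delivery need not target the cell. In cytoplasm, ef1αA plasmid, β-actin plasmid and mRNA perform similarly, but in yolk ef1αA alone rises substantially, about 3.5-fold. The group must therefore change promoter and site together.

Survival slips from roughly 0.8 to 0.7, while the positive fraction stays high. The budget becomes 1,200 × 0.8 ÷ (3.5 × 0.7), or about 400 eggs.

Clone the esterase under ef1αA in a Ds plasmid. Deliver 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac transposase mRNA into the yolk of one-cell eggs. After one day at 28°C, homogenize them with their yolk.

The expected gain rests on limited reporter evidence, so measure esterase activity from both sites before fixing the tank reservation.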